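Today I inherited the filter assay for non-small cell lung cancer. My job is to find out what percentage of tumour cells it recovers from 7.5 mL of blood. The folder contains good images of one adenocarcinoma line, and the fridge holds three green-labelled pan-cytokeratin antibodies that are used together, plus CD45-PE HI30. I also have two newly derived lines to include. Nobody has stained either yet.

Those good images tell me nothing about cytokeratin levels in the new lines. If levels are low, I could see just one cell in ten and blame the filter. Three direct conjugates give me breadth, but I need more fluorescence per bound antibody, which means adding a secondary.

I'll order unlabelled CK3-6H5, AE1 and AE3, and Alexa Fluor 488 anti-mouse IgG1. HI30 has to go, because it shares their IgG1 subclass and would light up leukocytes in green. The IgG2a clone 5B1 solves that.

On fixed, permeabilised, Fc-blocked filters, I'll try primaries at 5 µg/mL for 30 minutes, then secondary at 10 µg/mL with 5B1-PE and DAPI for 20, washing three times after each.

Whichever line is faintest will set my threshold, against donor-only and no-primary filters. Then I'll spike replicates of about 10, 100 and 1,000, score nucleated green cells lacking CD45, calculate 100 × detected / spiked and check linearity. I shouldn't expect everything back, since cells that pass through or have no cytokeratin remain invisible.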